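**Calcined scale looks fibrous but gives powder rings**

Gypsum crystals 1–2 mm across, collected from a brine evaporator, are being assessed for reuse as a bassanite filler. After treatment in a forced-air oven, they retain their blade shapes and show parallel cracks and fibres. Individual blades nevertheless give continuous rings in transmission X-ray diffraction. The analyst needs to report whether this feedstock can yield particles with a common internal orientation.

**Cause.** Dehydration water leaves a gypsum surface readily but can remain enclosed within a millimetre-sized crystal. There it probably dissolves the parent and precipitates unoriented bassanite, which overwhelms the signal from the aligned outer layer. More airflow will not cure this, and the rings alone do not disqualify the feedstock.

**Remedy.** Reduce the particle size ahead of calcination.

1. Mill raw scale until it passes a 35 µm screen, reserving some whole blades. Calcine both in open trays for 60 minutes at 130 °C.
2. Check progress using conversion = mass loss (%) / 15.7. A loss approaching 20.9% reveals overdrying to soluble anhydrite, which room air soon turns back into bassanite. Hold samples under dry nitrogen.
3. Spread the fine product on carbon-coated TEM grids from absolute ethanol. Obtain diffraction patterns without lingering, covering several particles and locations. Treat about 3,000 electrons/Å² as a rough exposure budget.
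4. Exclude beam-altered areas. Disappearance of the faint h0l spots having odd l marks insoluble anhydrite. Test newly appearing rings against CaO before assigning them to bassanite.
5. Map the orientation in whole blades by building pole figures from area-detector images taken at 5° intervals over 360°.
6. Confirm the diagnosis on a clear raw blade warmed to 100 °C for half an hour. Transmitted light should reveal internal cavities and crisscrossing fibres if enclosed water is responsible.

**Interpretation.** The feedstock shows orientation retention if porous particles, each originally one crystal, produce single-crystal patterns. Their c-axis should follow the former gypsum [101] direction in the I2/c setting, but only indexing the parent can verify that.

**Limits.** This behaviour has a narrow evidence base, and electron diffraction probes tiny regions. Before specifying a maximum feed size, examine a ladder of thicknesses by the same method. Retest if production uses a sealed or steamy calciner, where even fine particles may behave differently.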